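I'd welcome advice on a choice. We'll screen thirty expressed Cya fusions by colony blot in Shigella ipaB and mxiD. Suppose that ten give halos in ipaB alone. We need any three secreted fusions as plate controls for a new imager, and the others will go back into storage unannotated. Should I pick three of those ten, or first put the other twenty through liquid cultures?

You would be passing over samples because one assay showed nothing, and that can be costly when the assay catches only some of the real cases. This one does leave signals undiscovered, for reasons nobody has pinned down. If you were cataloguing substrates, all twenty would need liquid tests, with each supernatant band assessed against the amount of fusion made.

But those misses matter only if you need a complete list or intend to call something negative, and you are doing neither. Several of the twenty may well be secreted, yet finding them couldn't undermine the ten positives, and you need just three. Pick three with clear ipaB halos and clean mxiD counterparts, and go on to the imager.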